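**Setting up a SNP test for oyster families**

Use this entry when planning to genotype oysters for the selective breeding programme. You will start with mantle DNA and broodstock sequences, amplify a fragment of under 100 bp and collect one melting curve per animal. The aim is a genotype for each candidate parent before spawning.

1. Align broodstock sequences and avoid variants anywhere under either primer. Checking 3' ends alone is insufficient: in pummelo, even a heterozygous 5' position can distort a heterozygote's curve.
2. Screen about two dozen unrelated animals and stay alert afterwards, because oysters may show the same effect and alignments miss rare variants.
3. Withhold and rerun atypical heterozygotes beside controls for all three genotypes, since a handling slip needs no redesign.
4. When a second heterozygote shape persists, the assay cannot be scored reliably. Replace it.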